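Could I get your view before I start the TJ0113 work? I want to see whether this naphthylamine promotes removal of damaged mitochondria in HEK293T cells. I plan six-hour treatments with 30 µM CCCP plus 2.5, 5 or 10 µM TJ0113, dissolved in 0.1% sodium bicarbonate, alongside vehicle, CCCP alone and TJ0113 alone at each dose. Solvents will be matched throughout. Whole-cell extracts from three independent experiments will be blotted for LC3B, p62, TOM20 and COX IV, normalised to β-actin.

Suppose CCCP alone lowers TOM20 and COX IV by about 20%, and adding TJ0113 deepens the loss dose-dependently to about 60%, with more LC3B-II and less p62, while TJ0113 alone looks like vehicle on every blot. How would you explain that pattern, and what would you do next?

The useful question is where the missing TOM20 and COX IV have gone. Whole-cell extraction should retain mitochondria that have merely fragmented, clustered or entered autophagosomes, provided you lyse thoroughly in SDS. TOM20 can be stripped from the outer membrane by the proteasome without mitophagy, but COX IV is in the inner membrane, so their parallel loss points to removal of the organelle. Reduced synthesis would hardly remove 60% of these normally long-lived proteins in six hours. More LC3B-II with less p62 also fits increased autophagic turnover, whereas a lysosomal block would usually raise both.

I did consider whether TJ0113 simply depolarises mitochondria itself, providing more damaged material to clear. However, 30 µM CCCP should already collapse the membrane potential almost completely, leaving little room for a second uncoupler to triple the loss. A strong uncoupler should also change LC3B or the mitochondrial markers on its own, and TJ0113 does neither at any dose. Mild depolarisation could escape those blots, but would not readily explain this effect. The modest response to CCCP alone is reasonable for HEK293T cells, which have little endogenous Parkin, and suggests that the clearance machinery is limiting.

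The likeliest explanation is therefore that TJ0113 dose-dependently enhances mitophagy of damaged mitochondria, with no detectable effect on healthy ones. Next, I would repeat CCCP with and without 10 µM TJ0113, adding bafilomycin A1 at about 100 nM to a parallel set. It should substantially rescue COX IV and p62 and raise LC3B-II further, although TOM20 may recover only partly. I would then confirm lysosomal delivery with mt-Keima and use PINK1 knockdown to test the pathway. A TMRE reading with TJ0113 alone is an easy addition, but I would expect it to resemble vehicle.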